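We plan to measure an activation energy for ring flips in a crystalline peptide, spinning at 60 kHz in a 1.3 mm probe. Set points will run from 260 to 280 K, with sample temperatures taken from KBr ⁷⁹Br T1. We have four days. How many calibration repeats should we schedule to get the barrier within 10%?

All your repeats would share one method, so their scatter omits any error belonging to that method. Vaccine researchers face something similar: rabbits within a cohort can agree, while another cohort given the same vaccine yields antibodies of different potency.

Your fixed ingredient is the thermometer. Near room temperature, KBr's T1 and shift can disagree by about 10 K, for unknown reasons. T1 can also overstate a span by half while matching the set points, which would lower your barrier by roughly a third.

Reports from other labs are mixed, so spend day one checking. Measure both KBr observables and sealed neat methanol at three set points, with your experimental spinning rate and gas flows. Compare temperatures and spans separately, and adopt methanol's scale if a second method supports its span within 1–2 K.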